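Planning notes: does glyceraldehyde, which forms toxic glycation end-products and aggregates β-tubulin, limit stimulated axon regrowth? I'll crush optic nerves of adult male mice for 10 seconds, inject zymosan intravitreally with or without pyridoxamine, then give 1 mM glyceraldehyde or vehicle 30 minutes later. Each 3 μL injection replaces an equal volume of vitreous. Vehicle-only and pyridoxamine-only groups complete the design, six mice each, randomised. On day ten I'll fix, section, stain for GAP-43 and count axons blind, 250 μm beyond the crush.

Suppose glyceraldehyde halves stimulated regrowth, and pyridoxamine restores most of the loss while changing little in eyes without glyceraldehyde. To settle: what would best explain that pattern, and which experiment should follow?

Zymosan does more than stimulate growth, since the inflammation it provokes generates oxidants and carbonyls that could add to glycation. However, both sides of your glyceraldehyde comparison receive it. If that background were large enough to limit regrowth, pyridoxamine should improve growth with zymosan alone, and it barely does. Inflammation might amplify the damage, but that would still be an effect of glyceraldehyde on stimulated regrowth.

The injections also do more than deliver drug. A mouse vitreous holds roughly 5 μL, so the second exchange will remove some zymosan and pyridoxamine, and any lens injury could itself promote regeneration. Your vehicle eyes undergo the same exchange, so this should affect dose and scatter without selectively halving growth.

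Pyridoxamine's amine can react directly with glyceraldehyde, and it is already in the vitreous when the 3 nmol dose arrives. If present in excess, it could trap a substantial share. That is part of how it prevents glycation, so the rescue would be real, but it would protect many proteins at once and cannot single out β-tubulin.

The best explanation is therefore that glyceraldehyde restricts regrowth through glycation, which pyridoxamine largely prevents by intercepting the aldehyde or its reactive products. Next I would test the tubulin link in the same groups, collecting retina and proximal nerve at roughly one and three days. Blot soluble and insoluble fractions for βIII-tubulin, immunoprecipitate it and probe for glyceraldehyde-derived adducts, and stain sections to locate those adducts in ganglion cells. Include RBPMS counts at day ten, since fewer surviving neurons would also give fewer GAP-43 axons. Your model predicts more glycated, high-molecular-weight tubulin with glyceraldehyde, a return towards baseline with pyridoxamine, and too little cell loss to explain the halving.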